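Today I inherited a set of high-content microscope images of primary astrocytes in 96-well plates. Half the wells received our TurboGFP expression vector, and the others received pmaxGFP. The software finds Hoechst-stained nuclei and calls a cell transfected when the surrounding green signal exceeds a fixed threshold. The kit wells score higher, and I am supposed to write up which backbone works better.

The two sets of wells contain different GFPs. Despite their kinship, TurboGFP tends to give dimmer cells than the kit's protein, and an image threshold misses faint expressers just as a flow gate does. I could end up blaming our backbone for its reporter.

I'll put our exact insert, start context included, into the kit backbone, then transfect all three plasmids at equal molarity on several days. I'll hold exposure constant and set the threshold on nonfluorescent transfections. The two TurboGFP plasmids will compare backbones, while the two kit backbones will reveal the reporter's contribution.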